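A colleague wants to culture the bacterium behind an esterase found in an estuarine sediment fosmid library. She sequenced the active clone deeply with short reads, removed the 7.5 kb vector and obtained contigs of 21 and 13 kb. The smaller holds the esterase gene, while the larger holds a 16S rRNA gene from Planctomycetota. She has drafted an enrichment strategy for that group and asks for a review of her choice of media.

Most people would start by looking up media for the closest cultured relatives of the 16S sequence. That assumes the marker and the esterase came from one genome, which these data have not shown. Ligation can put two unrelated fragments in a single circle, separated by two complete vector copies. The assembler merges those copies, and vector removal leaves what looks like one insert with a gap. Her 34 kb would total 49 kb with two backbones, and lambda packages about 38 to 52 kb.

Before ordering media, she should restreak the clone, obtain long reads and assemble the circle without trimming vector. Each backbone must be spanned by reads anchored in unique DNA at both ends. She should then digest with an enzyme that cuts once in the backbone and nowhere else, expecting one fragment per backbone, with sizes summing to the assembly.

If the contigs join directly, the 16S gene can guide enrichment. If vector separates them, she must classify the esterase contig by itself and choose media from that assignment, however coarse it is.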